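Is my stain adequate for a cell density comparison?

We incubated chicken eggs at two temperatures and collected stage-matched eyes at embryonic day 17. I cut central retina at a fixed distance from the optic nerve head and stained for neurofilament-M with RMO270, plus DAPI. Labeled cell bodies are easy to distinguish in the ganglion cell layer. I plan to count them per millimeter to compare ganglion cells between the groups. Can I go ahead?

Yes, that is a reasonable plan. Neurofilament-M misleads in young retina, around days 3–6, when it and the RA4 antigen are temporarily present in precursors of every neuronal class. Even a migrating profile near the vitreous proves nothing then. For those ages, one counts Prox1-negative cells expressing Islet1 or Hu C/D, and removes choline acetyltransferase-positive amacrine cells at day 6 or when development is hastened.

Your sections are from central retina at day 17, long after that phase. By about day 8, central labeling has narrowed to ganglion cells, horizontal cells, bullwhip cells and fiber layers. Horizontal and bullwhip cell bodies sit in the inner nuclear layer, outside your counting region. Switching to Islet1 or Hu C/D would actually let amacrine cells in at this age.

Code the slides, count labeled cell bodies containing a DAPI-stained nucleus in the ganglion cell layer, and ignore axon bundles. Keep section thickness constant, divide by the length examined, and average within each embryo. Report the result as neurofilament-positive ganglion cells per millimeter.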